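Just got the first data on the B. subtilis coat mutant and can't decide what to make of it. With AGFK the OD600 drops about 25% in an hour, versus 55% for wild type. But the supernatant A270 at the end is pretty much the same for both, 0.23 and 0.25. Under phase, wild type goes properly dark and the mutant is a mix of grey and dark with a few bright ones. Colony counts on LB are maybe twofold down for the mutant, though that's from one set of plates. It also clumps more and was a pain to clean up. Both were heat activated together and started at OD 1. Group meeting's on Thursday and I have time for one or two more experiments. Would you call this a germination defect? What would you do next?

I'd call it a provisional germination defect, most likely in cortex hydrolysis. Similar A270 values suggest that both strains release their DPA, while the grey spores and halved OD drop suggest that many mutant spores then stall. That fits a coat mutant, because the cortex lytic enzyme CwlJ depends on coat proteins such as GerQ for its localisation.

There are three other possibilities. Clumps and debris can blunt the OD drop, though they wouldn't explain grey spores. Germination could also simply be slow, with DPA release catching up by your one-hour endpoint. Or the mutant may release less DPA than it seems to, since proteins and nucleotides from a hard-to-clean prep also absorb at 270 nm.

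I'd do these two experiments:

1. Repeat AGFK as a time course, sampling at 0, 10, 20, 40, 60 and 120 minutes. Take OD600 and supernatant A270, and score at least 100 single spores as bright, grey or dark. Include a no-germinant control for each strain, and boil an aliquot of each for 30 minutes to express release as a fraction of total DPA, subtracting that strain's unboiled, no-germinant reading from both values. If that background is high or boiling adds little, measure DPA by terbium fluorescence in phosphate-free buffer. Normal release with lingering grey spores points to the cortex, whereas delayed release suggests an earlier problem, such as germinant access.
2. Germinate both strains in 60 mM Ca-DPA, freshly made at about pH 8, for one to two hours at room temperature. This bypasses the nutrient receptors and works through CwlJ, so if wild type darkens and the mutant stays bright, CwlJ is probably missing or inactive. If both darken, CwlJ is working, and SleB or cortex structure is next to check. Score by phase, since Ca-DPA swamps A270 and can precipitate.

Beforehand, check that both preps are over 95% phase bright, and disperse clumps with 0.01% Tween 20 and brief bath sonication. Avoid cleaning with lysozyme, which can kill coat mutants. I wouldn't lean on the twofold plating difference, as clumping alone could cause it.

On Thursday, show the phase images and, if the corrected readings still match, say "apparently normal DPA release with incomplete germination, consistent with impaired cortex hydrolysis", pending an independent spore prep and complementation.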